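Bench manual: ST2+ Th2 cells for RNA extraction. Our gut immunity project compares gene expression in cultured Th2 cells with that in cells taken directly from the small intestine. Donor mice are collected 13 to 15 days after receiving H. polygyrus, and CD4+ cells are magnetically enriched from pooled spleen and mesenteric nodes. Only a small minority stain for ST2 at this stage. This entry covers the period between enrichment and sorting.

1. Do not add anti-CD3/CD28 or worm antigen. Priming has happened in vivo, and routine restimulation produces largely ST2-negative cells. IL-33 cannot make up for the antibodies, which lower ST2+ numbers as well as percentages.
2. Plate the whole CD4+ fraction, because many Th2 cells gain ST2 during culture. Dispense 1.2 mL per well at 0.5 million cells/mL into uncoated 12-well plates, in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin.
3. Immediately supply 25 ng/mL mouse IL-33 and 100 U/mL human IL-2. These suffice to induce the tissue-like state, so skip IL-4 and anti-IFN-γ.
4. When more cells are required, include TSLP and IL-25, each at 25 ng/mL. They work only as a pair. Label these batches, since their phenotype is less established.
5. After five days, check GATA3+ST2+FOXP3− counts and secreted amphiregulin against IL-2-only and anti-CD3/CD28 wells, because expansion does not establish identity.
6. Record the sorted product as tissue-resident-like. Expect less CCR8 than in tissue Th2 cells, and do not assume it can establish residence.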